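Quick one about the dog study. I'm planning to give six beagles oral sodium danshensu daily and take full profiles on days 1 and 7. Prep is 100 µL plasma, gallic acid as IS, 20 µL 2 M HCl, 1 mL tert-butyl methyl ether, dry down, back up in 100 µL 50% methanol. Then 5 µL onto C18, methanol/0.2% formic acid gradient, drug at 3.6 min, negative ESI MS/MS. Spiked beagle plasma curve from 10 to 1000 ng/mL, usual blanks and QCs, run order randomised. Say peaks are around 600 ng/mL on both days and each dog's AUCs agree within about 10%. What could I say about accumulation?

You could say there was no meaningful accumulation over seven days at that dose. Each dog's day 7 to day 1 AUC ratio would be about 0.9 to 1.1, within ordinary assay and day-to-day variation, and the unchanged peaks agree. That is what you'd expect if each dose is largely cleared before the next.

I did consider whether co-extracted plasma components could suppress ionisation, since gallic acid won't track the drug perfectly. However, your calibrators are in beagle plasma and get the same extraction, and each dog is its own control, so any consistent suppression cancels in the ratio. To hide accumulation, it would have to change by day 7 by just enough to offset the rise in all six dogs, which is implausible. Randomising the run also keeps instrument drift from favouring either day.

Calculate AUC over the same dosing interval on both days, and report the geometric mean ratio with its confidence interval, alongside the Cmax ratio and day 7 predose concentrations.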